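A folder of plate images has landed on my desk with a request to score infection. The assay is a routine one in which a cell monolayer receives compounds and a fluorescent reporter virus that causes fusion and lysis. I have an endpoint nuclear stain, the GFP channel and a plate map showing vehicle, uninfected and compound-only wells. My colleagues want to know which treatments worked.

What will an infected cell look like by the endpoint? It could be green, it could have detached, or it could belong to a dying syncytium that has lost its GFP. A fluorescence gate calls that last group uninfected, and counting nuclei may not warn me because they are still there.

Their arrangement gives them away. I will segment the nuclear channel with large clumps allowed, merge near neighbours and keep the big clusters. I will tune distance and size on hand-marked syncytia, requiring almost no detections in similarly crowded uninfected wells, and inspect compound-only wells for clumping.

Each well gets a syncytium count, cluster area, nuclear count and GFP area above uninfected background, all per imaged area. Each infection measure becomes percent inhibition through 100 × (vehicle − treated) / (vehicle − uninfected), using that plate's means. A convincing treatment lowers both fluorescence and syncytia while keeping its cells.

I cannot assume the fading seen in one virus and cell line applies here. Overlaying the masks will tell me how common dark syncytia are, although it cannot show what floated away.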